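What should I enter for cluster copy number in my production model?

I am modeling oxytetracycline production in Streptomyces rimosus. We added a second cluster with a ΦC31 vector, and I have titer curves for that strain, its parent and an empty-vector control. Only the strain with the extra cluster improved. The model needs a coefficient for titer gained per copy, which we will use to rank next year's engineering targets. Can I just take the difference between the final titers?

Best answer: That difference mixes copy number with chromosomal location. One relocated cluster can match two copies, or give no gain. Evidence is limited and labs disagree, so test your strain.

Delete the native cluster, confirm that production stops, and integrate one verified copy at the same ΦC31 site. Ferment independent clones of this strain (titer R) beside the empty-vector (E) and two-copy (D) strains. Enter R − E as relocation, and use D − R for also having the native copy. Until then, your coefficient is a combined effect and cannot rank dosage as a target.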